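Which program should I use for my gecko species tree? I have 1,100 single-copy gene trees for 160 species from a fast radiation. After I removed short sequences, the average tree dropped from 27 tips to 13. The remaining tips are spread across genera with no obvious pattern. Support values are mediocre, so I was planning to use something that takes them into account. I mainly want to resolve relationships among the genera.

Best answer: Run Asteroid and unweighted ASTER alongside ASTRAL-III. The deciding number is 1 − 13/160, or about 92% of species missing per gene.

Your plan suggests hybrid weighted ASTRAL, which beats ASTRAL-III when random absences are around 20–60%. By 80% that ordering can flip, and mediocre support is not enough reason to weight.

Don't rely on ASTRAL-III alone, either. Your filtering moved you from 83% missing, where it should keep pace with ASTER, into a range where it can do much worse. Give it Asteroid's splits as extra search candidates, which removes most of that weakness. Of the three programs, Asteroid tends to get closest to the truth.

Use the gene trees as originally estimated from your filtered alignments. You needn't collapse weak branches, and adding supports can arbitrarily resolve polytomies among identical sequences. Report any relationships among genera that change between programs.

My answer would be support-weighted ASTRID if your loci were restricted to clades. Also, Asteroid's standing against weighted methods is untested, so simulate data with your gaps if you need that comparison.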